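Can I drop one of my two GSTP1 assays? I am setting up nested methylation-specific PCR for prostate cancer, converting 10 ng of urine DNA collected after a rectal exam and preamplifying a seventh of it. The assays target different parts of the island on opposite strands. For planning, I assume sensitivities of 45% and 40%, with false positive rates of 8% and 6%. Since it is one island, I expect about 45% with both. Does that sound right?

I would forecast about 60%, with lower specificity. Your preamplification receives only around 430 copies of each target before losses, and few come from tumor. Fragmentation and conversion put your targets on separate molecules, so one can be present while the other is absent, even when the tumor is uniformly methylated. Neither nesting nor the exam eliminates that dropout. Here is how to decide.

1. Calculate what independent assays would find. For counts a and b among N cases, U = a + b − ab/N. Per 100 cases, yours give 45 + 40 − 18 = 67.

2. Reduce the gain a little, because both assays depend on the same tumor's shedding. Use M + k(U − M), where M is the higher count and k starts at 0.7. You get 45 + 0.7 × 22, or about 60.

3. Do likewise for men without cancer. Independence gives 13.5 per 100, and the discount gives about 12. Specificity would drop from 92% to around 88%.

4. Keep your placement, use short amplicons, and run both assays on everyone. Score GSTP1 as positive when either amplifies, retain the stronger signal, and count it as one marker.

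5. Try this on patient urine, as cell line DNA will not be fragmented in the same way. Count the cases positive by either assay, C, and calculate your own k = (C − M)/(U − M). Bootstrap patients to get an interval. Keep both if the added cancers justify the added false positives, then confirm that your panel cutoff still meets your specificity target.

Treat 0.7 as a starting guess from sparse evidence. Your pair could prove largely redundant or effectively independent. Sampling is also not the only possible cause, since patchy methylation, strand effects and assay error can look similar. You can test it by seeing whether rerunning one assay on a fresh aliquot gains as many cases as adding the other.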